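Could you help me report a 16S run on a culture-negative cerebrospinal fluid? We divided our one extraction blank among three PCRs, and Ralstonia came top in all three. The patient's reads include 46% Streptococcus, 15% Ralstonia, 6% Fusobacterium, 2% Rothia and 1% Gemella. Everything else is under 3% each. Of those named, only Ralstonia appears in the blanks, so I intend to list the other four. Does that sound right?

Ralstonia leads all three separately amplified blanks and also appears in the fluid, which gives you a measure of background inside the patient's own reaction. You need that because rarer reagent contaminants, at roughly one template per PCR or fewer, can enter the sample and miss every blank by chance.

Discard clusters under 50 reads, then compare the remainder with Ralstonia's 15% and with one fifth of that, 3%. Report Streptococcus, which exceeds 15%. Describe Fusobacterium as likely present, since it lies between the limits and is absent from all blanks. Keep that qualifier, because stray contaminants sometimes reach this range. Leave out Rothia, Gemella and everything else below 3%. They may be real, but oral bacteria are also ordinary contaminants.

The one-fifth factor has limited validation, so check it with a diluted, staggered mock community. Should a later low-load fluid lack a consistent dominant contaminant, amplify it several times and retain only reproducible taxa unexplained by controls. These data cannot settle whether the patient also carries Ralstonia.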